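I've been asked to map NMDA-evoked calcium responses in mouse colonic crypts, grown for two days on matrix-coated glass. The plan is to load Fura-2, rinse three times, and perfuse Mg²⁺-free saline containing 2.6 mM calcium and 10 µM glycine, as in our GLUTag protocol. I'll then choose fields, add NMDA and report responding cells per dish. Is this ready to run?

My sample is held down only by its own grip, and I'll be changing the liquid around it before I first look. A grip that suffices during preparation can fail in a new liquid, and later measurements then describe whatever is left. Freshly coated filtration membranes do this: unless briefly dried, the coating can float away in storage water, probably because it never made close contact with its support.

Here the crypts are the coating, and the perfusate is the new liquid. Any that leave before I choose fields will lower my count, and I could wrongly conclude that few cells have working receptors.

So it isn't ready. Established crypts can detach rapidly without Mg²⁺, even with calcium present and even though GLUTag cells cope. The evidence is thin, and the likely reason is that integrins need Mg²⁺ to bind matrix. I'll keep 1.2 mM in rinses and perfusate for now, remembering that channel block makes a negative result inconclusive. On spare dishes I'll try 0.6, 0.3 and 0.1 mM through the whole perfusion, counting the same fields before and afterwards. I'll go lower only where attachment and cell health match those at 1.2 mM.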